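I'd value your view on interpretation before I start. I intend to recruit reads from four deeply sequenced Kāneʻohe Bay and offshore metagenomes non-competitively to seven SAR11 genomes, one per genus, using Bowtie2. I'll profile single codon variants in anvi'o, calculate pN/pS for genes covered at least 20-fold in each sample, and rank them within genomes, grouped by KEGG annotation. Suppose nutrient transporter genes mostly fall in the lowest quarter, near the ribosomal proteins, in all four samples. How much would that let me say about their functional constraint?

Let's imagine that we called these transporters constrained and were wrong, even though coverage passed, the ribosomal proteins ranked low and all four samples agreed. The fault would have to be something shared across samples, which points us to recruitment.

With non-competitive mapping, a conserved gene can collect reads from neighbouring genera. Their differences are mostly synonymous, so they can lower pN/pS, and our ribosomal benchmark would share the bias. But default end-to-end Bowtie2 needs roughly 90% identity for good-quality reads, which excludes most sequence from other genera. Genes that cross that barrier generally do so because they are conserved, or occasionally because they were recently exchanged. We would therefore expect this mainly to exaggerate real constraint or blur which genus it belongs to. To invent the pattern, it would have to pull most of an otherwise ordinary functional class into the bottom quarter, which is less likely. We can check by looking for transporter coverage well above the genome median and seeing whether the ranks survive competitive mapping.

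Could depth itself do it? Near 20-fold we miss rare variants, which tend to be somewhat richer in nonsynonymous changes. However, depth affects both parts of the ratio, and we are ranking within a genome and sample. Transporters would need systematically different coverage, with a large effect on the ratio, to move as a group. We should mostly expect extra noise in genes with few variants, and plotting rank against coverage would expose anything larger.

So we could reasonably say that these transporters are under stronger purifying selection at the protein level than most adequately covered genes in the recruited populations, ranking alongside ribosomal proteins. That covers the transporters that passed the filter, and claims about individual genera should rest on the competitive check. It would not establish that they are essential or that their substrates limit growth.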